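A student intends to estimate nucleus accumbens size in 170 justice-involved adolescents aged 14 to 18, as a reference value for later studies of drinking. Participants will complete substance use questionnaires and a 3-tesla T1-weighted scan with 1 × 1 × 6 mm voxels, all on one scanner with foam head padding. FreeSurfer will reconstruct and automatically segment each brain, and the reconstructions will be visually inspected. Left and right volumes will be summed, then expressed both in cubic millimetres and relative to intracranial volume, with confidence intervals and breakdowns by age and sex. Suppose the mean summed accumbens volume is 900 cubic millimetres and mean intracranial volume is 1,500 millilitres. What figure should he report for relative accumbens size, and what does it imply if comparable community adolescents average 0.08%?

Let's do the units first. Since 1,500 millilitres is 1,500,000 cubic millimetres, 900 gives us 0.06%. A community value of 0.08% would mean 1,200 cubic millimetres in the same head, so we have an apparent deficit of 25%, or 150 cubic millimetres per side.

Now we follow the accumbens into the scanner. It is only about a centimetre across, so 6 mm slices catch it in roughly two sections. Much of its tissue shares voxels with caudate, putamen, white matter or nearby fluid. FreeSurfer expects voxels near 1 mm in every direction and will resample to that grid, but interpolation cannot recover the lost boundaries. The label then leans heavily on the atlas, with real accumbens assigned to neighbours and vice versa.

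Could that account for the gap? With a rough cross-section of 60 square millimetres, we lose 150 cubic millimetres by moving one boundary 2.5 mm, less than half a slice. Ordinary segmentation slips might partly average out over 170 people, but a bias from slice thickness is shared by everyone. Visual inspection or manual editing cannot restore missing detail, and dividing by intracranial volume won't cancel it, because that large volume is proportionally much less affected. We can't confidently give the bias a size or even a direction without testing it.

So he can report 0.06% only as the FreeSurfer output from these thick-slice scans. It is not a sound anatomical reference value, and the comparison with 0.08%, presumably from standard scans, does not show that these adolescents have smaller accumbens or say anything about drinking. He should acquire roughly 1 mm isotropic T1 images and match the community sample's processing and software version. If the protocol is fixed, he needs a subset scanned both ways to measure the bias, and community controls scanned identically.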